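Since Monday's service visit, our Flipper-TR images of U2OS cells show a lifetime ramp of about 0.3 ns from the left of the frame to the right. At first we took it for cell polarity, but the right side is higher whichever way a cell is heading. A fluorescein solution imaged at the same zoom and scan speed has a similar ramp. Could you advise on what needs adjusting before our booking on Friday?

The ramp is instrumental, since fluorescein should read the same everywhere. My best bet is that photon timing now varies with scan position, so a fit using one fixed instrument response function (IRF) turns a shifted decay into a different lifetime. Misalignment of the scanner or descanned path could cause this by moving the light across the detector.

To check, image fresh fluorescein, about 1 µM at pH 9 or above, which should give roughly 4.0 ns. Overlay normalised decays from the left, middle and right. If the rising edges are displaced but the tails have the same slope, it is a timing shift. Ask the engineer to check beam, pinhole and detector alignment, and whether any timing correction was lost during the service. Then record a new IRF.

If the rising edges coincide, look at the intensity image. Uneven illumination can produce a ramp through pile-up, which shortens lifetimes on the bright side, or through unfitted background, which lengthens them on the dim side. Repeat at a fifth of the laser power, collecting the same number of photons. Pile-up will improve, whereas dark counts and stray light will matter more. Lower the count rate for the former, or block stray light and fit the background for the latter, and have the illumination recentred.

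Send the engineer these results today, along with images at higher zoom and with the scan rotated by 180 degrees. A ramp tied to field position should shrink with zoom and reverse with rotation, while one tied to time along the scan line points to the electronics. Before imaging cells, aim for fluorescein flat to about 0.05 ns.

If it cannot be fixed by Friday, keep cells central and record fluorescein at identical settings before and after the session. For a timing shift, use that reference to set the IRF shift by column or to calibrate phasors locally. This should also rescue the data taken since Monday, provided the ramp is stable.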